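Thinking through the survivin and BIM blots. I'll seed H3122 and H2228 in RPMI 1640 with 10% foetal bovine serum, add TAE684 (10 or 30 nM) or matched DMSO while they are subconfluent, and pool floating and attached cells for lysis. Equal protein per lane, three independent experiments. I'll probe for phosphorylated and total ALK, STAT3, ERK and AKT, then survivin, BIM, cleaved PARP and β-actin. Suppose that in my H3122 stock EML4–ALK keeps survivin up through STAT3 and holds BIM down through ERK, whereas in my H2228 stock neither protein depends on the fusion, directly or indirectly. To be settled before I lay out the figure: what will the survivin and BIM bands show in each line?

TAE684 competes with ATP at the ALK kinase domain, so it switches off EML4–ALK autophosphorylation and the signals that depend on it. Where STAT3 drives survivin transcription, losing that signal lets the short-lived protein decline. Where ERK phosphorylates BIM and promotes its degradation, losing that signal lets BIM accumulate. A protein that does not depend on the fusion has no reason to follow.

Could the drug move these bands through another kinase? TAE684 does have other targets, including IGF-1R and the insulin receptor, but substantial inhibition of those in cells generally takes roughly hundreds of nanomolar or more. At 10 and 30 nM in 10% serum, I am in the range where ALK inhibition dominates. Another target would have to be both comparably sensitive and in control of survivin or BIM in these cells, and I have no reason to expect that.

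In H3122, survivin should therefore be fainter and BIM stronger than in the DMSO lane, probably more clearly at 30 nM unless 10 nM already gives the full effect. The BIM-EL band may also run slightly faster as it loses phosphorylation. Phosphorylated ALK, STAT3 and ERK should fall relative to their totals. These phosphorylation changes come within hours, whereas the survivin change will be clearer after roughly a day or two, when cleaved PARP is also likely to rise. Pooling floating and attached cells keeps the strongest responders in the sample.

In H2228, survivin and BIM should both stay at about their DMSO levels at either dose, even though phosphorylated ALK falls. That fall will show that the drug reached its target.

I will lay out the two lines side by side, each with DMSO, 10 nM and 30 nM lanes, with the phosphorylated and total pairs above survivin, BIM, cleaved PARP and β-actin.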